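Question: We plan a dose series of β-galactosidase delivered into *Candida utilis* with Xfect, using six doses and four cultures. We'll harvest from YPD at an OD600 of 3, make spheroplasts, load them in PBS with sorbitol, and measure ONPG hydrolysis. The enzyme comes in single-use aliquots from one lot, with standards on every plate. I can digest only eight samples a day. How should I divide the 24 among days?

Best answer: Most people would worry about the enzyme drifting between days, but your aliquots and standards cover that.

What interests me is that your whole calendar is set by a step meant to clear an obstacle, with nothing to show that it obstructs. A cargo's size can make a barrier seem absolute when the delivery method gets past it anyway. Removing it then brings all the handling and damage, and since the experiment still works, nobody discovers that the step was optional.

Your presumed obstacle is the cell wall. Digesting it spreads the work over three days, and any spheroplasts that burst during washing will take their enzyme with them, which could pass for poor delivery.

Xfect gets β-galactosidase, a tetramer of about 465 kDa, into intact *C. utilis* about as well as into spheroplasts. How it crosses is unknown. Leave the wall on and your eight-sample limit disappears, so you can run all six doses from each culture side by side.

Put the saved effort into growth phase and buffer. Dilute and regrow your cultures, harvest below an OD600 of 1, and resuspend at about 4 × 10⁷ cells per mL in 10 mM MES, pH 6.0, without salt. Centre the series on 4–5 µg of enzyme, complex for 30 minutes, and incubate with cells for an hour. Expect those intact, early-log cells to give roughly two and a half times the activity of the standard PBS procedure.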